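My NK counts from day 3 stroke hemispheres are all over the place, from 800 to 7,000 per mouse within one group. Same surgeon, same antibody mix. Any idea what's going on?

My best bet is variable infarct size, which is common even with one surgeon, followed by uneven cell recovery. I'd check these in order:

1. Stroke severity may differ. Plot your existing NK counts against neurological score, weight loss and CD45-high myeloid counts. For filament occlusion, match the filament to body weight, hold temperature at 37°C and require a Doppler flow drop of at least 70 to 80%.

2. Cells may be lost during preparation, especially at myelin removal. Suspect this if microglial counts rise and fall with NK counts, or results cluster by processing day. Standardise digestion, try a single 30% Percoll spin and keep the pellet, and add counting beads before acquisition.

3. Perfusion may be uneven. Pink tissue, abundant B cells or high contralateral NK counts suggest blood contamination. Injecting 2 to 3 µg of fluorescent anti-CD45 intravenously three minutes before euthanasia lets you exclude circulating cells.

4. Autofluorescent myeloid cells may be entering the gate. Backgate the highest samples, add a Ly6G and F4/80 dump, and confirm with NKp46.

Next time, process each contralateral hemisphere alongside its partner and measure infarcts by MRI, or by TTC on one consistent slice. If counts follow lesion size, the spread is biological, so size your groups for it and report infarct size alongside the counts.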